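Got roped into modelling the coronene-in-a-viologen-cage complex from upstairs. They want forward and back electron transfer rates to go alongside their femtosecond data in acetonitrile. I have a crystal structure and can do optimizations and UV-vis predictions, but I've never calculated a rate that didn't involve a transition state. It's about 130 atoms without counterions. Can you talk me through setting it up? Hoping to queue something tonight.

Use Marcus theory, which replaces the transition state search with three quantities per step: driving force, reorganization energy and electronic coupling. Tonight, queue steps 1 to 3.

1. Optimize the crystal geometry with ωB97X-D/def2-SVP in continuum acetonitrile. Omit the counterions initially, but keep the full cage charge.
2. Follow with Tamm–Dancoff TDDFT for about 30 singlets. Identify the local and coronene-to-viologen charge transfer (CT) states using natural transition orbitals. Avoid B3LYP, which puts CT states too low.
3. Optimize coronene (ground state, S1 and cation) and one viologen unit (dication and radical cation). For each transfer, evaluate each fragment's initial and final states at both geometries. This four-point method gives the inner reorganization energy.
4. Get driving forces using state-specific equilibrium solvation, since default linear response handles CT states poorly. Check that the CT energy roughly matches the gap between the measured redox potentials.
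5. Estimate solvent reorganization from the CT state's nonequilibrium minus equilibrium energy at fixed geometry. Expect roughly 0.5 to 1 eV.
6. Calculate couplings by fragment charge difference (available in Q-Chem), or generalized Mulliken–Hush if you only have state and transition dipoles. You need those between the local excited and CT states for forward transfer, and the CT and ground states for return. If local and CT states lie within a few tenths of an eV, use the multistate version, including the ground state. Despite the large gap, mixing with local states can inflate two-state return couplings tenfold or more. This may not hold for every complex, so compare both versions, adding states until the couplings settle.
7. Put these into the Marcus–Levich–Jortner expression with one mode near 1500 cm⁻¹, summing over accessible CT states for the forward rate. Classical Marcus theory can badly underestimate recombination in the inverted region.

Agreement within a factor of ten is good. Repeat the couplings with the guest shifted and rotated, because a symmetric pose can make them nearly vanish. If the checked couplings exceed roughly 25 meV or the measured transfer is subpicosecond, solvent motion may limit the rate, so treat your number as a rough estimate.

Ask upstairs for their redox potentials, fluorescence spectrum and pump wavelength. If they pump a CT band directly, there is no separate forward step to calculate.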